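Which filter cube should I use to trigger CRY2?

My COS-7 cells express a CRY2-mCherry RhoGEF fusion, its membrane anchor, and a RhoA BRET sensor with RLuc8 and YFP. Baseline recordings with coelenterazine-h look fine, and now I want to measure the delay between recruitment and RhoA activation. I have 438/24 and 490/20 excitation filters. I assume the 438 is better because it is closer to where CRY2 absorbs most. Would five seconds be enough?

Pick the 490/20 and open the shutter once for 100 ms. Around 55 µW/cm² at the cells is a sensible first try, since CRY2 needs very little light even off its peak.

Five seconds through the 438 risks dimming your donor. RLuc8 with coelenterazine-h loses output after light near 440 nm and takes up to two minutes or so to recover. Cyan is hit harder than yellow, so yellow/cyan goes up, and you could conclude that RhoA activates with no delay at all.

Do your focusing in the mCherry channel, then tune intensity × time to the least light that gives dependable membrane translocation. Before trusting any kinetics, flash a dish expressing only the sensor, with substrate added, and make sure its ratio doesn't budge. A no-light dish won't catch this. View the two channels separately as well, remembering that real BRET increases also pull cyan down.

The 490 nm recommendation rests on limited HeLa work, so that sensor-only dish is how you find out whether it holds on your microscope.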